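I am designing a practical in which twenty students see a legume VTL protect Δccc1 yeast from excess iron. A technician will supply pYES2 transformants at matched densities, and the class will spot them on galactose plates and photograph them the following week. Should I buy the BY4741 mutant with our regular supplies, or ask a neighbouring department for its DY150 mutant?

Uneven starting cultures are the familiar hazard with beginners, but your technician's matched suspensions deal with that.

Your demonstration needs an incomplete recovery to be visible by eye, in either of two different stocks. Such effects do not always travel between stocks, because the remainder of the genome influences how sick a mutant is and how much help it needs.

With plant VTLs, the direction happens to be known, though from scant evidence and without an explanation: rescue in DY150 can become no rescue in BY4741. Buying the catalogue strain could leave the whole class concluding that a functional protein does nothing.

Ask your neighbours for DY150 Δccc1 and its parent. Rehearse with your chosen VTL, empty vector and Arabidopsis VIT1, spotting fivefold dilutions on uracil-free galactose medium with and without 5 mM FeSO4. Have students compare the VTL spots with the empty-vector mutant, and specify DY150 in the preparation sheet so that next year's technician uses it too.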